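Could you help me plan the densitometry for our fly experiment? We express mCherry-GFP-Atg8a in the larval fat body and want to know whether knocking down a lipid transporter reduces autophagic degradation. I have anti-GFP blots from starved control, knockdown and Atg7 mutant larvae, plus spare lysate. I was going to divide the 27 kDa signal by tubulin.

First establish which fragment depends on autophagy. A tandem reporter can lose Atg8a while its fluorophores stay joined, so scoring only 27 kDa could give nearly zero everywhere and hide a defect. This can happen in NH4Cl-treated Dictyostelium, but flies may differ.

Inspect 20–100 kDa for a band near 54 kDa that reacts with both GFP and mCherry antibodies and weakens in the Atg7 mutant. If you find it, calculate joined pair / (joined pair + full-length reporter) from background-subtracted anti-GFP signals. Add free GFP to numerator and denominator only if it appears and depends on autophagy.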